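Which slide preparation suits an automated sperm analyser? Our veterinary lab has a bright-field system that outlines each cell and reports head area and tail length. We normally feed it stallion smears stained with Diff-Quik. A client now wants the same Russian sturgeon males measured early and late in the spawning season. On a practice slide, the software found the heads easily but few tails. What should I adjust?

Best answer: Switch to Spermac before touching the software. Use 5 minutes of fixation, 15 minutes of drying at 37 °C, and 1 minute each in A, B and C, with tap-water rinses after each, then air-dry. Expect visible tails and sizes near electron microscopy values.

Diff-Quik swells this species' sperm heads despite fixation, and your analyser will faithfully measure the enlarged outlines at both visits. Longer dips worsen that, shorter ones leave tails nearly invisible, and plain eosin is no remedy. Review a few automatic outlines by eye before running everything.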